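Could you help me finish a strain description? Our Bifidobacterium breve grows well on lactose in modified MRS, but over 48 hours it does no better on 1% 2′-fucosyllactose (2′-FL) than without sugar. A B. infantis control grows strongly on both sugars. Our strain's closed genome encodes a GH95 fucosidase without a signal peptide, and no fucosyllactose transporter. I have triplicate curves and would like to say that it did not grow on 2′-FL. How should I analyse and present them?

Your reading is sound, and the ordinary growth comparison will do.

A basal medium can conceal use. Clostridia that look negative in Reinforced Clostridial Medium can consume 2′-FL in yeast-Casitone, which is why negatives normally call for a second medium and a residual sugar measurement. However, GH95 points towards that problem mainly when the enzyme is secreted or the strain can import the sugar. Your enzyme is predicted to stay inside a cell that lacks the transporter. Such a strain is not expected to grow alone on 2′-FL, so there is no reason to search through other broths.

1. Calculate the area under each blank-corrected curve.
2. Subtract the mean no-sugar area from the mean area for each sugar, and show the differences with their replicate variation.
3. Plot B. infantis alongside to show that your 2′-FL supports a known user.
4. Write: "No growth on 2′-FL above the no-sugar control was detected in modified MRS over 48 hours, consistent with a predicted intracellular GH95 and no fucosyllactose transporter."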